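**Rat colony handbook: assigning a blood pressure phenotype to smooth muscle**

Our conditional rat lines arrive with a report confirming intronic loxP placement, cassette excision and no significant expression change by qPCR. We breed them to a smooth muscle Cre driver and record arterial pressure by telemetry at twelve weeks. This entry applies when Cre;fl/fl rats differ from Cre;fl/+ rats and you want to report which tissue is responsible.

1. **Breed fl/fl rats without Cre from heterozygous parents.** An allele can satisfy the supplier's report yet barely function. Your original comparison could then reflect a defect in kidney, brain or anywhere else.
2. **Compare homozygote numbers with the expected quarter.** A shortage suggests that the insertions reduce survival, so follow it up by genotyping embryos.
3. **Record pressure in age-matched fl/+, Cre;fl/+, fl/fl and Cre;fl/fl rats.** This step and the next matter most, because they reveal whether the defect needs Cre.
4. **Assay arterial protein and transcript on consecutive sections.** RNA can persist when protein production fails. Include Cre-negative homozygotes, and use an antibody that distinguishes related proteins.
5. **Survey other organs for established knockout traits.** Their presence without Cre indicates widespread impairment.
6. **Let the Cre-negative homozygotes determine the claim.** When their protein and pressure are normal, assign the effect to the lineage that a Cre reporter labels. When they are partly affected, assign only the increment and declare the weakened allele. When they match the mutants, withhold any tissue claim until targeted rescue or a new allele resolves it.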